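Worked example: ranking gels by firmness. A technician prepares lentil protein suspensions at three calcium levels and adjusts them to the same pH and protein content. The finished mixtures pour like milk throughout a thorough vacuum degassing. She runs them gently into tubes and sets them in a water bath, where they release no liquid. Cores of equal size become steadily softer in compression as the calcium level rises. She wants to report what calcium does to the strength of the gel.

Hardness can mislead when calcium or acid weakly gels a suspension before its air has been removed. Heating merges the retained bubbles into voids, so a sound network breaks easily. Such gels need their small-strain modulus and cut faces checked before softness is interpreted.

These mixtures, however, already contained their calcium and stayed fluid throughout degassing, so air could escape. The usual analysis applies. Average the peak forces for each independent batch, compare the calcium levels, and report that calcium gave mechanically weaker gels under these conditions.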